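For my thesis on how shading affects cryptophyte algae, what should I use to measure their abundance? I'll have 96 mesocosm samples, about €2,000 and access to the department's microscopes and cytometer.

Use the flow cytometer for cells per mL, and check a subset by microscopy. Cryptophytes stand out through their orange phycoerythrin fluorescence, and 96 samples should take only a few days. Counting cells matters here because shaded algae make more pigment per cell, so chlorophyll or alloxanthin would confuse acclimation with growth.

With a 488 nm laser, trigger on red chlorophyll fluorescence (above about 670 nm) and plot it against orange (about 575 to 585 nm). Cryptophytes normally show more scatter and red signal than picocyanobacteria. Some contain phycocyanin instead, so use a red laser too if available. Set gates with a Cryptomonas culture and your own mesocosm water, leaving room for brighter cells under shade.

Take depth-integrated samples at the same time each day, because cryptophytes migrate vertically. Screen through 50 to 70 µm mesh and run them fresh within a few hours. Aim for at least 400 cryptophyte events, which gives about 10% counting uncertainty at 95% confidence, and use counting beads unless the instrument measures volume. If you must store samples, fix duplicate 4 mL aliquots in 0.25 to 0.5% glutaraldehyde for 15 minutes, flash freeze and keep at -80 °C. Compare fresh and frozen counts beforehand, as these cells are fragile.

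Also preserve 100 mL of every sample in about 1% acid Lugol's in amber glass. Count 15 to 20 of these across treatments, settling 10 to 25 mL for 24 hours, and measure about 30 cells per common type for biovolume. Allow roughly €500 for consumables and reserve the rest for instrument fees and repeats.

Inverted microscopy becomes the better main method if you need genera, or if a pilot shows sparse cells or no clean cytometer cluster. Expect one to two hours per sample. Without an inverted microscope, count glutaraldehyde-fixed cells on black 0.8 µm filters by epifluorescence.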